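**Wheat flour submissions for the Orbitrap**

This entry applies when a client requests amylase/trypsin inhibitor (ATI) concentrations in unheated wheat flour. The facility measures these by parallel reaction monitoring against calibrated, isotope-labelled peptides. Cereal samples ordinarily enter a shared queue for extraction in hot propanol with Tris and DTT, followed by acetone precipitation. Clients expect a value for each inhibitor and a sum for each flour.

1. Take these samples out of the shared queue. Despite nearly complete bulk protein recovery, its preparation tends to yield less ATI than bicarbonate, particularly 0.19, 0.53 and WASI, and CM types gain nothing. Neither high resolution nor labelled peptides can restore lost protein.
2. Extract 50 mg flour with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) for 30 minutes at room temperature, then repeat. This buffer suits salt-soluble proteins such as ATIs.
3. Combine the supernatants and dry under vacuum, which avoids possible precipitation losses.
4. Dissolve in equal parts Tris (pH 8.5) and 1-propanol. Add labelled peptides to compensate for ion suppression.
5. Reduce and alkylate to open the disulfide-rich proteins, then dry and digest with trypsin overnight.
6. Verify peptide specificity manually, since 0.19 and 0.53 are nearly identical.
7. Multiply nanomoles in the whole extract by mass in kDa and divide by milligrams of flour to obtain mg/g.
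8. Compare both preparations on replicate client flours, inhibitor by inhibitor. Experience varies among laboratories, and bicarbonate may also leave some ATI behind.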